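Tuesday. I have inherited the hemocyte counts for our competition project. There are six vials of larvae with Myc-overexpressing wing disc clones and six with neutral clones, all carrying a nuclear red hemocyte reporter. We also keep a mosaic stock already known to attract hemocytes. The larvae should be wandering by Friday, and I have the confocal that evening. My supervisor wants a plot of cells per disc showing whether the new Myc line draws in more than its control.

Above all, I need to settle how much to wash. I'll fix neutral discs and discs from the known recruiter for 30 minutes in 4% paraformaldehyde at room temperature, then mount some after each of zero to five washes. Each wash will be 10 minutes of gentle rotation in PBS with 0.1% Tween-20.

My instinct was to skip this and save every cell. But hemocytes cling casually to any disc, in numbers erratic enough to bury the recruited ones. Wouldn't washing strip the controls more? Yes, and that difference in holding on is exactly what I want to measure. I just mustn't be so rough that both groups end up empty.

On the plot of count against washes, I'm looking for steady, low controls beside a recruiter that keeps its cells, probably at three or four. Other labs have had mixed results, so I need to see that gap myself.

Then I'll lock the protocol, test the new line against fresh controls, and label the axis "wash-resistant hemocytes per disc", with wash number, time and agitation in the legend.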